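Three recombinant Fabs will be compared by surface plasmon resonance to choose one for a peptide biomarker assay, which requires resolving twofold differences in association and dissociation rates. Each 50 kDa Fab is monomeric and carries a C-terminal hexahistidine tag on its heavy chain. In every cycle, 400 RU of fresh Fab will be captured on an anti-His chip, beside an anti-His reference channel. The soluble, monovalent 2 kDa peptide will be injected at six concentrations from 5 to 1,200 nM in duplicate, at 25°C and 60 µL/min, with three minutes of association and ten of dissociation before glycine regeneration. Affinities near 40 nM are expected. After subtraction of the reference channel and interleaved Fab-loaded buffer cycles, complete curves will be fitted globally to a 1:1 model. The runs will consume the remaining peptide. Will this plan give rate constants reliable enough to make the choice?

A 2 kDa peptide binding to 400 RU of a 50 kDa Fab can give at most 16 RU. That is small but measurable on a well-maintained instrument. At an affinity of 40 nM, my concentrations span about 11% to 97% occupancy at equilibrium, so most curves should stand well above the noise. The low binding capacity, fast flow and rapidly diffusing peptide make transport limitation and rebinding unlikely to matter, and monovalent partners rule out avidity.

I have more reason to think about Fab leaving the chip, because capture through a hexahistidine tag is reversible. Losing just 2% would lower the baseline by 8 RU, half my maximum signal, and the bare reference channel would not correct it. My buffer cycles will subtract whatever Fab leaves on its own. Is that all the Fab that leaves during a peptide injection? I could not tell from the design, but it has been observed experimentally that antigen binding sometimes appears to dislodge Fab held by one His tag. The effect is thinly documented and unexplained. Still, no peptide-free cycle would contain it, and an extra loss of 1% would cancel a quarter of my signal. Fitting complete curves could then inflate the dissociation rate and distort the association rate enough to mislead my choice.

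I will therefore make the global fit conditional. Starting with one replicate series, I will look for sagging plateaus and tails below baseline that worsen towards 1,200 nM. Where they appear, I will cut association before the downturn, obtain ka from the slope of observed rate against concentration, and fit dissociation separately to an exponential with a free offset.

An offset only approximates continuing loss, so I will also refit without the highest concentration. If the estimates shift, the peptide reserved for the duplicates will go to Fabs attached more firmly through biotin before I trust any twofold difference.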